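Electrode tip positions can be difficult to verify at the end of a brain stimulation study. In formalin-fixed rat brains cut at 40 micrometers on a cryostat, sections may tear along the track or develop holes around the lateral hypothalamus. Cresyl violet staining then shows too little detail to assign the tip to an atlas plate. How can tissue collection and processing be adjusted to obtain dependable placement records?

The likeliest problem is freezing damage from inadequate cryoprotection, compounded by tearing when the electrode is removed. Scattered holes suggest ice crystals, a ragged track suggests removal damage, and a single cavity at the tip suggests an electrolytic lesion.

- Perfuse with saline followed by 10% buffered formalin or 4% paraformaldehyde. Postfix the opened head for 24 to 48 hours with the electrode in place, then withdraw it along its axis and postfix the brain overnight.
- Transfer to 30% buffered sucrose at 4 °C until the brain sinks, usually two to four days.
- Freeze rapidly in isopentane at about minus 40 °C, then equilibrate in the cryostat for 30 minutes.
- Cut at 40 micrometers near minus 20 °C with a fresh blade, warming slightly if sections shatter. Keep every section through the track.
- Dry overnight on gelatin-coated slides, defat, and stain in 0.1% cresyl violet for five to ten minutes, differentiating under the microscope.

Photograph the block face and wet sections before staining, since the fornix and mammillothalamic tract show well and provide a backup record. Assign the tip at the track's deepest point.

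If tips remain ambiguous, mark stainless steel electrodes under terminal anesthesia with about 50 to 100 microamps of anodal current for 10 to 15 seconds and develop with Prussian blue, piloting on one brain. If holes persist, vibratome sectioning avoids freezing altogether.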